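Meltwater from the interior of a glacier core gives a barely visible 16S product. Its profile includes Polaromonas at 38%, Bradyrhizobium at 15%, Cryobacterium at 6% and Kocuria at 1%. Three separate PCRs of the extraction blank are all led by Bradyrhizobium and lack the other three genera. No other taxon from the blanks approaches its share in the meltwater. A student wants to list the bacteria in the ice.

Measure each genus against Bradyrhizobium's 15% in the meltwater itself.

**Which genera qualify?** Polaromonas exceeds 15% and is accepted. Cryobacterium exceeds one fifth of that, 3%, and appears in no blank, so it is likely. Kocuria falls under 3% and is left off.

**Why don't the blanks vouch for Kocuria?** Scarce reagent DNA arrives as occasional single molecules, reaching some reactions and skipping others.

**What if the blanks had no common leader?** Run several PCRs from the meltwater extract, and believe only repeated detections that the controls do not explain.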